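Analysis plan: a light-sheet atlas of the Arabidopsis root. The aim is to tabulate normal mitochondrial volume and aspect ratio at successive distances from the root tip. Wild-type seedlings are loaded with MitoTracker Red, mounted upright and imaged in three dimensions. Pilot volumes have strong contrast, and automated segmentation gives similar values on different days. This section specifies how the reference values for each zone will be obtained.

Derive all reference values from unstained roots stably expressing a mitochondrial matrix fluorescent protein. MitoTracker Red can exaggerate size and elongation, and neither light-sheet optics nor day-to-day repeatability rules out an error introduced during labeling.

For each zone and cell layer, we will average the per-root medians, verifying key values in an outer membrane reporter line. Because the dye effect is poorly quantified, we will also compare stained and mock-stained reporter roots in the protein channel. Pilot values will be labeled as measurements of stained organelles that may exceed native dimensions.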